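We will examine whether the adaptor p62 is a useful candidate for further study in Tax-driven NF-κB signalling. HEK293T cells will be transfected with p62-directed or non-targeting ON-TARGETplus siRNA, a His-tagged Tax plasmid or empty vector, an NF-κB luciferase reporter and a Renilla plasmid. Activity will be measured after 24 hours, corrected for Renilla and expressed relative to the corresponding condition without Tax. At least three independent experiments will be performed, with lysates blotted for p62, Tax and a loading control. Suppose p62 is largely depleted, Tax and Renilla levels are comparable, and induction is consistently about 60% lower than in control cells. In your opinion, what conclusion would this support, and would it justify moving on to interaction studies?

A 60% fall means that, for example, 50-fold induction becomes 20-fold, so I want to know what else could produce a 2.5-fold change while Tax and Renilla stay level.

Off-target silencing is the first candidate. An siRNA can repress transcripts through short seed matches, and a non-targeting control doesn't share those seeds. Such effects are usually modest, roughly under twofold per transcript, and ON-TARGETplus chemistry is designed to reduce them. To explain this result, they would have to remove more than half of the pathway's output while sparing Tax expression and Renilla. That can happen, and repeating the same reagent wouldn't expose it, but it is less likely than an effect of the intended target, which is strongly depleted and already known as a ubiquitin-binding scaffold in NF-κB signalling.

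Next I compare the timescales. Tax appears within roughly 6 to 12 hours, while existing p62 takes hours to a day to decay, so with simultaneous transfection some signalling could precede the knockdown. But the blot shows substantial depletion by harvest, and luciferase made earlier would shrink the difference. A reporter nearing saturation would also understate it.

Finally, I consider the denominator. Fold induction would fall by 60% if knockdown raised basal activity 2.5-fold without altering the Tax-driven signal. I have no particular reason to expect that, and the empty-vector readings already collected will show it directly.

I would conclude that the result supports p62 contributing to full Tax-driven NF-κB activation in HEK293T cells. It doesn't establish physical binding or an absolute requirement, and the remaining 40% could reflect residual p62 or other adaptors. That is enough to justify co-immunoprecipitation and colocalisation studies. An independent siRNA or rescue with resistant p62 can run alongside them, before any firm mechanistic claim is made.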